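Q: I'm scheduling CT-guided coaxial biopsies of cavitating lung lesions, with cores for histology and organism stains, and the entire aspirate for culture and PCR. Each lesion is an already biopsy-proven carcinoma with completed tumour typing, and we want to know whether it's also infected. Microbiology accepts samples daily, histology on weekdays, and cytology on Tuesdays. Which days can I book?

Best answer: Sending a whole specimen to one laboratory can forfeit diagnoses, because even a weaker test may catch what a stronger one misses. In undiagnosed lung lesions, that's why some aspirate goes into formalin for a cell block: it finds cancers that cores overlook.

But that benefit requires a cancer still waiting to be found or typed. Yours are proven and characterised, so finding malignant cells again would change nothing, and cytology's timetable is irrelevant.

Book any weekday. Fix the cores for organism stains, aspirate through the introducer, and send all of the fluid sterile and unfixed for culture and PCR, as planned.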